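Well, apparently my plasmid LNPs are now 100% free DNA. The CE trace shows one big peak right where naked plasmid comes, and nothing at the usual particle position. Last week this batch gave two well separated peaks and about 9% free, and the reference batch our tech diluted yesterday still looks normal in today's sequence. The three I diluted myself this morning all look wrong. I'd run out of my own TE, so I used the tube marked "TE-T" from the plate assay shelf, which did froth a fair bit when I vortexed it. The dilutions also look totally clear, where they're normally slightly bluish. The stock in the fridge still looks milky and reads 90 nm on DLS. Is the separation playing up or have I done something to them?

You've almost certainly lysed those three dilutions, and the separation is fine. "TE-T" is very likely TE with Triton X-100, which plate assays use to break open particles and measure total DNA. That explains the froth, the loss of the bluish scatter and all the DNA running as naked plasmid. The normal reference clears the instrument, and a milky stock at 90 nm says your batch should be intact.

Here's what I'd do next:

1. Ask whoever made the tube what's in it, and set the three dilutions aside, since the particles can't be recovered.
2. Replace the running buffer and rinse vials used in that sequence, and run your full capillary wash followed by a blank. Traces of detergent could make the next samples leak.
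3. Dilute the stock again in clean tubes with plain TE, ideally the tech's, or make 10 mM Tris and 1 mM EDTA at your usual pH. Mix by gentle pipetting and check that the bluish tint is there.
4. Run the reference first, then your new dilutions. You should see two peaks and roughly 9% free again.
5. If you want proof, dilute one more aliquot in TE-T and run it last. It should turn clear and give the single peak.

If the fresh dilutions still read high, have the tech prepare your stock and the reference side by side with their own buffer, dye and tubes. If both look normal, something in your supplies or handling is responsible. If only your batch is high, check it with the plate assay, because DLS can't tell you whether DNA has leaked.

Record this morning's runs as a preparation error, but keep the traces. They can give you a rough total DNA value if the peak is on scale, and a proper one against standards in the same TE-T. It's also worth writing "contains Triton" on that tube before it catches someone else.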